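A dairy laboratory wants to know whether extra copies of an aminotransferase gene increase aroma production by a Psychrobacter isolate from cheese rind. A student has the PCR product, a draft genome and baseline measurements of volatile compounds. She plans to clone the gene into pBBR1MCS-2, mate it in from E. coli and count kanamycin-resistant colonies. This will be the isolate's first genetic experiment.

**Question 1. Why might a well-executed mating give her no transconjugants?**

Mating only delivers DNA. To form a resistant colony, the recipient must also copy the plasmid as it divides. Despite its broad-host-range label, pBBR1MCS-2 can fail to replicate in Psychrobacter, and better mating conditions cannot help in such a host. The evidence is limited and laboratories disagree. The plain vector supports complementation in at least one strain, so she must test her own isolate.

**Question 2. Which vector should she start with?**

She should obtain a shuttle with a native Psychrobacter replicon, an E. coli origin, a suitable marker and an origin of transfer. One option is pPS-BR, delivered by triparental mating.

Failing that, she can amplify the replication gene, promoter and origin from a Psychrobacter plasmid and insert them into pBBR1MCS-2 without disrupting its functions. She should check her genome for resident plasmids and avoid closely related replicons, which may be incompatible. If she later needs a large insert, a replicon from a large plasmid is worth considering, although its advantage is unproven.

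**Question 3. What must she establish before cloning?**

She should mate the empty shuttle into the cheese isolate, with plain pBBR1MCS-2 alongside if she still hopes to use it. For each, she divides transconjugants by viable recipients. Colonies with only the shuttle point to replication as the barrier. If neither works, she should check transfer by mating the donors with a known permissive host, then investigate selection, restriction barriers and other replicons.

Next, she should purify transconjugants and recover intact plasmid from them. After growing them without antibiotic for as long as the aroma assay lasts, she calculates retention as resistant colonies divided by all colonies tested. The aminotransferase gene goes into a backbone that passes these checks.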